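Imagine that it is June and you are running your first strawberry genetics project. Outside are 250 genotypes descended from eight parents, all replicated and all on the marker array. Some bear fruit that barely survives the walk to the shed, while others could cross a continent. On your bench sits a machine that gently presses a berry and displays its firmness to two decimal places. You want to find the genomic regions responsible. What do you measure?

Score skin and flesh separately, by hand, and make those your primary traits. Bring your assessors together and teach them one technique. A rub of the thumb places the skin between one, very fragile, and nine, very strong. A light squeeze places the flesh between one, very soft, and nine, very firm. Use the machine too, before anyone's fingers soften the fruit.

Why bother, when you have two decimal places? Because those scores can reveal loci that compression misses altogether. Skin and flesh are under partly different genetic control, and pressing the whole berry may muddle them with size and turgor. That explanation is untested, and the evidence for the advantage is slim. Among uniformly firm lines, hands might struggle.

So let your population decide. For each measurement, calculate heritability as Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate number. Then repeatedly hide a fifth of the genotypes and predict them from the rest. Until the machine matches your assessors on both tests, keep your assessors, however nicely the measurements correlate.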